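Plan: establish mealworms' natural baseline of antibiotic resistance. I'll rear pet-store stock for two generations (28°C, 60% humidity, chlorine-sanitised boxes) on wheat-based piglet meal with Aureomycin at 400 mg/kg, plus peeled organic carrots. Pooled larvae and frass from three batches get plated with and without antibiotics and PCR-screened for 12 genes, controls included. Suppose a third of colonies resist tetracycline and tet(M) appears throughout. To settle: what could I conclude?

Aureomycin is chlortetracycline, so this piglet meal is medicated feed. The larvae would spend two generations eating a tetracycline before I measured their tetracycline resistance.

Is the dose enough to matter? 400 mg/kg is 400 µg per gram of feed, while susceptible bacteria are typically inhibited by roughly a few µg/ml or less. Even allowing for substantial decay, binding to feed and dilution by carrot, I should expect strong selection in the gut, sustained over months. It pushes directly towards the supposed result, since tet(M) protects ribosomes against both chlortetracycline and tetracycline. Other resistance genes could rise with it if they share a host or mobile element. All three batches eat the same meal, so agreement between them doesn't help, and plating and PCR controls only validate the assays.

I could conclude that mealworms reared on chlortetracycline carry tet(M), and that a third of the bacteria growing on my plates resist tetracycline. I couldn't call that a natural baseline. Nor could I say how much the drug raised it, without an unexposed group.

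The fix is to start with fresh stock on unmedicated wheat bran or meal, checking the label and testing the feed for residues and resistance genes. I'll sample on arrival and after two generations, and describe the result as the baseline for this commercial stock. The medicated meal can stay as a separately housed comparison.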